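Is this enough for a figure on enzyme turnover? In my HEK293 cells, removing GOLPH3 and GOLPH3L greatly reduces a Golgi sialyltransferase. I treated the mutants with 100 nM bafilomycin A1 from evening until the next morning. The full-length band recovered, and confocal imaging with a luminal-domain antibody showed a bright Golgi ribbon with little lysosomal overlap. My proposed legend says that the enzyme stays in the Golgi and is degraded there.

Locating a protein after bafilomycin rescue is common practice, but the treatment can create the location you observe. Hours of proton pump inhibition disturb Golgi acidity and seem to hinder export. Your ribbon is therefore compatible with an enzyme that ordinarily escapes to lysosomes, and the band would recover whether you stopped its journey or its digestion.

The panel you most need is a blot of isolated lysosomes with four lanes: wild type and mutant untreated, and both after 24 hours of E64d, leupeptin and pepstatin A. None should receive bafilomycin. Let cells take up dextran-coated magnetite for 24 hours, then chase for another 24, adding the inhibitors to the appropriate dishes during the chase. Make a detergent-free homogenate, remove the nuclei, and apply the supernatant to a magnetic column. Probe for Golgi and ER proteins to assess purity.

Score intact forms, including any precursor, and fragments per unit of LAMP1. Mere presence is insufficient, as roughly a tenth of a mature enzyme can be lysosomal normally. You want a mutant increase with breakdown products. Do not dismiss a weak untreated mutant lane, since rapid digestion can produce one. Inspect it for fragments and compare it with its inhibitor partner.

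Support that panel with images of all four conditions and your bafilomycin sample. Subtract background measured in sialyltransferase knockouts, and give the Golgi and lysosomal proportions of each cell's signal separately. Your antibody may miss digested enzyme, so tag the endogenous cytosolic tail and search long exposures of untreated lysates for short stubs. Check whether they fade with bafilomycin, reading that together with the microscopy. If the enzyme is normally cleaved, redo the isolation with its processing protease inhibited to test whether delivery depends on that cut.

Word the legend cautiously. The export block rests on localization evidence and is not equally strong everywhere, while empty lysosomal lanes, even with inhibitors, cannot prove degradation in the Golgi.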